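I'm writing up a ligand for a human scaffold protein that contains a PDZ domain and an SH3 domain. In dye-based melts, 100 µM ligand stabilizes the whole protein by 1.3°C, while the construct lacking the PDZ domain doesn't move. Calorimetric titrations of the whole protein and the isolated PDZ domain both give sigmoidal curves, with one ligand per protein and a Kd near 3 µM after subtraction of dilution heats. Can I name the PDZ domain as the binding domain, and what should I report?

Yes, you can. A small shift that disappears with a domain is ambiguous when it stands alone, because a detergent touching exposed hydrophobic patches can give the same pattern. That situation calls for detergent at the ligand's concentration on every construct, plus a separate test of saturation. Your titrations have already settled the issue. Binding saturates at one ligand per protein, and the PDZ domain alone reproduces the affinity.

Proceed as you intended. Subtract each construct's mean vehicle melting temperature from its mean with ligand, using matched buffer and DMSO, and give the uncertainty from replicates. Show both titrations with their fitted Kd, enthalpy, and stoichiometry. Then assign binding to the PDZ domain, citing the deletion as supporting evidence. The modest shift is no objection, since specific ligands can stabilize a protein only slightly.

Should you later map untitrated analogs by melting alone, check the direction and size of a detergent's effect on your own constructs. Reports are mixed, and include destabilization as well as stabilization.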